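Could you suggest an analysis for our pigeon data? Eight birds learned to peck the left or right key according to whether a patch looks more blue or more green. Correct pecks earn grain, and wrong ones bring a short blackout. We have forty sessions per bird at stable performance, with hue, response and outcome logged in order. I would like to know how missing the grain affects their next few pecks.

Build the analysis around engagement. A bird that briefly ignores colour and sticks to one key contributes so many errors that pooling can turn post-error switching into apparent repetition.

For each bird, fit logit P(right) = session bias + hue terms + Σ(a_k·win_k + b_k·err_k) over seven lags within sessions. Code past choices as +1 for right and −1 for left, under win if rewarded and err otherwise, leaving the other zero. Negative b_k means switching. Suspect contamination if error weights stay positive and flat, or repetition climbs over consecutive errors.

For your primary result, fit a GLM-HMM, a hidden Markov model with logistic hue and bias weights in each state. Compare one to four states on held-out sessions, using several initialisations. Engaged states have steep psychometric curves. Assign trials at posterior probability above 0.8, vary that cutoff, and refit each group with its original lags. Report both beside the pooled fit.

Evidence for reversal comes from one task, and selection itself can create switching. Check yours against simulated birds with changing states but no history effects, analysed identically.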